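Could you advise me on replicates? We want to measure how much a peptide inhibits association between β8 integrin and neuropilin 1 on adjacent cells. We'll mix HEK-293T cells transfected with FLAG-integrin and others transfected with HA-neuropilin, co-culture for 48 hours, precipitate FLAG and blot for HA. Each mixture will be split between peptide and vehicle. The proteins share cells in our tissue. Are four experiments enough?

Uneven transfection is the usual concern, but splitting each mixture gives both treatments the same cells. I'd look instead at how you have reduced a natural assembly to one component per side.

Molecules often rely on their surroundings for extra contacts or for their working shape, so a minimal version can bind poorly. Immunologists meet this when they trim a peptide close to its binding core and it stimulates T cells less well, possibly because the discarded flank steadied it on the presenting molecule.

Your bait cells have likewise lost something, namely neuropilin beside the integrin. Expect no detectable band even with vehicle. You would have nothing to inhibit, however many replicates you ran, and might discard a useful peptide.

In these cells, β8 detectably captures a neighbour's neuropilin only when its own cell is also given neuropilin. That evidence is qualitative, so it can't supply your sample size. Run a pilot with Myc-neuropilin added to the bait cells, keeping the HA version strictly in the neighbours. Blot for HA, since Myc can come down from the same membrane. Require more signal than you get with empty-vector neighbours or with separately grown populations combined after lysis, and a clean lane without bait. Then choose your replicate number from the variation in HA per recovered integrin.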